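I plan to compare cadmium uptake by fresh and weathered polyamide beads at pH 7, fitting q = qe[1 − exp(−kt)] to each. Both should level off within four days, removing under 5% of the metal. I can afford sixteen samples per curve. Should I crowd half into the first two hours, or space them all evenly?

Crowd them early, and reconsider the equation, which dictates that a single rate applies from the first instant. When a dictated shape is wrong, the adjustable numbers shift to cover for it. Gene-knockdown screens meet this when abundance changes are assumed proportional to generations grown: any curvature, possibly from counting limits, emerges as false differences between conditions.

Your beads can take up metal unusually fast while diffusion layers form inside them. Only k can speed up your curve, so it rises, perhaps unequally for the two batches.

A single exponential forced through zero can overstate k up to about tenfold and reverse your comparison while looking convincing. Use those early samples to fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrating from zero, where r0 is the initial rate and τ the transient's relaxation time. At minimum, fit q = qe − (qe − q0)exp(−kt) with q0 free, and omit (0,0) even though the beads start clean.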